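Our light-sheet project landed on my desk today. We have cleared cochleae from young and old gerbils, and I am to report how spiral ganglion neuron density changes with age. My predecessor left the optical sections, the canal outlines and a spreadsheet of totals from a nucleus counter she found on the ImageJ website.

Totals like these arise when ITCN marks intensity peaks as cells. Of its two versions, the ImageJ website's reportedly offers no threshold and operates at 0.0, probably admitting faint noise, so her numbers could be high by half or more. I will rerun her outlines in the UC Santa Barbara version at 0.1. Multiplying by 0.63 is only a rough remedy for guinea pig confocal images. For light-sheet gerbil data, I need blind hand counts of identical areas in every turn, and my factor will be the manual total divided by the automated total.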